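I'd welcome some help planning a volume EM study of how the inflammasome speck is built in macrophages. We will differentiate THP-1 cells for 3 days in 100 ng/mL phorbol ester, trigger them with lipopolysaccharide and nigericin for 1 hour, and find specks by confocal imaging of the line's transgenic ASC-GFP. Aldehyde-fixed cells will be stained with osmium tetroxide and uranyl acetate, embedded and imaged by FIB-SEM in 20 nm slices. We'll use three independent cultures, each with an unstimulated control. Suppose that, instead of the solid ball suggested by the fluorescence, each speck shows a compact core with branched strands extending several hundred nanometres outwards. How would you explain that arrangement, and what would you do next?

Let's draw the two images at the same scale. Confocal resolution is roughly 250 nm laterally and worse axially, so a bright core with a faint fringe will blur into a ball. The two views are compatible.

Next, we should ask whether the preparation suits a speck. Osmium and uranyl staining with FIB-SEM works best on membrane-rich tissue, relying on strong metal uptake and features that span several voxels. A speck is mainly protein, and a single ASC filament is only around 10 nm wide. Dense protein still crosslinks and stains well enough to see, but at 20 nm we'll mostly trace bundles, and crossings may look like branches. Fixation can thicken strands, though it is unlikely to invent a radial network repeatedly centred on the GFP signal.

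Could the transgene create this shape? Extra ASC can enlarge specks, and GFP can alter packing. To change our explanation, though, they would have to turn a fundamentally different native structure into a filament network. Untagged ASC already forms filaments through its pyrin domain and crosslinks them through its CARD, so we need no artefact to explain the arrangement. We should be cautious mainly about strand length and core density, and the unstimulated cultures will reveal spontaneous assembly.

I'd therefore read the speck as a crosslinked ASC filament network. Activated NLRP3 seeds polymerisation, CARD contacts compact the crowded centre, and sparser bundles extend outwards, offering sites for caspase-1 recruitment. Next, we'd segment the correlated specks and measure core volume, strand length and apparent branching across the three cultures. We'd use ASC immunogold to establish the strands' identity and electron tomography to distinguish branches from crossings. Imaging endogenous ASC in parental cells would calibrate the dimensions, and a CARD interface mutant in ASC-null cells should give looser filaments if our explanation is right.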